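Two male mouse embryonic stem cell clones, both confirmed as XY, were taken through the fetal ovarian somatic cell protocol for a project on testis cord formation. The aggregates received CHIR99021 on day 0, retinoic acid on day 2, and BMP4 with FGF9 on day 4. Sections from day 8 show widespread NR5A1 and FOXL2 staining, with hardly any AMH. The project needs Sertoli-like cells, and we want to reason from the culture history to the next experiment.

NR5A1 shows that early WNT activation by CHIR99021 achieved gonadal induction, so that step stays. FOXL2 shows that the cells then took the ovarian route, which WNT promotes and an XY genotype does not prevent here. It follows that WNT should be inhibited after the early induction steps. On day 4, supply 20 μM IWR1 with the usual 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably culturing in 10% KnockOut Serum Replacement. Although BMP is pro-ovarian in embryos, withdrawing it is unnecessary, because inhibiting WNT alone gives functional Sertoli-like cells by about day 8.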